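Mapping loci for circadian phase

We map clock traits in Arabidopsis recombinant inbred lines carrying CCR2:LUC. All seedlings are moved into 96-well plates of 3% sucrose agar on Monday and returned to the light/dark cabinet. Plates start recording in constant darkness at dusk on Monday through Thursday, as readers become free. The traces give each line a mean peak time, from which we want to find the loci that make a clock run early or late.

Such data arise when loaded plates queue for readers. Each light/dark cycle in the wells can weaken rhythms and delay phase by about an hour, so mapping raw means could mistake waiting for genetics.

1. Plot phase and damping against days waited, because the evidence comes from one laboratory.
2. Score robustness as mean relative amplitude error, counting failed fits as 1, because omitting them hides the weakest rhythms.
3. Before mapping, repeat the delayed plates. Stagger sowing, transfer six-day-old seedlings late in the day, and record from that dusk, so that no line waits.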